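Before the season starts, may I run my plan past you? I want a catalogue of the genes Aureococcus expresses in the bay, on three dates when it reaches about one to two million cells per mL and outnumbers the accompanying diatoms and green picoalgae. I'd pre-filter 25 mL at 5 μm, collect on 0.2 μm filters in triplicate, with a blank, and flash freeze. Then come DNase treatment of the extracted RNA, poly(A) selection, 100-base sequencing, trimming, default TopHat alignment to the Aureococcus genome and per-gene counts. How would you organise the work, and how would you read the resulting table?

The first consideration is whose RNA reaches the table. Small diatoms and green picoalgae will pass the pre-filter, and their mRNA will survive poly(A) selection. To be miscounted, however, their reads must align to Aureococcus within TopHat's default two mismatches, or about 98% identity over 100 bases. These lineages are so distant that even genes for conserved proteins usually differ far more, especially at synonymous sites. With Aureococcus also dominating the cells, misassignment should be minor and concentrated in residual rRNA, organellar sequences and a few highly conserved or repetitive regions. Neighbouring algae will mainly contribute unaligned reads.

The small volume also deserves a calculation. At the stated densities, 25 mL holds 25–50 million cells. A rough allowance of a few hundredths of a picogram of RNA per cell gives around a microgram, enough for a suitable poly(A) library kit even with some losses.

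The plan is sound as it stands. Sample at the same time of day, filter gently, freeze within minutes, and save water for cell counts and nutrients. Extract with dates mixed across batches, carry the blank through, check RNA integrity and keep the triplicates as separate libraries. After alignment, record the mapped fraction, exclude rRNA and organellar features, and count uniquely assigned reads.

Read the table as a catalogue of Aureococcus genes expressed in the bay. A reasonable working rule is at least ten reads in two of three replicates, well above the blank, with coverage spread along the gene. Use length-adjusted values for rough rankings within a sample, and counts normalised within Aureococcus for comparisons between dates. A zero means undetected, since a gene may be weakly expressed or divergent from the reference, and genes absent from that reference cannot appear. The overall mapped fraction mostly reflects community composition and should not be read as a change in expression.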